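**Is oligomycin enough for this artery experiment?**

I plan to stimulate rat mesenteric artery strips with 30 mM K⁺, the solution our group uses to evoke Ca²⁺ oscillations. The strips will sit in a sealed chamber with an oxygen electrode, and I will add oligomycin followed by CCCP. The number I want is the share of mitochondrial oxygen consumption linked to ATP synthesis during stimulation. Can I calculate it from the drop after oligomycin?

**Best answer**

Yes, the usual subtraction is right for your question.

Oligomycin needs extra controls when it suppresses Ca²⁺ oscillations and someone takes that as evidence of ATP dependence. In opened rat mesenteric arteries in high K⁺ at 20°C, it suppresses them at least partly by raising reactive oxygen species. Labs differ in what they find, so anyone drawing that inference should check their own tissue with and without the antioxidant MitoTEMPO.

Your readout, however, is oxygen consumption. Blocking ATP synthase stops protons from returning through it, and the respiration that supported that flow stops too. This follows from the block itself, whatever suppresses the oscillations.

1. Calibrate the electrode at your working temperature, and record the background drift without tissue so that you can correct for it.
2. Add the strips, stimulate with 30 mM K⁺ and wait for a steady rate of oxygen consumption. Call this rate A.
3. Add oligomycin and let the rate settle to B. In a pilot run, confirm that a further dose lowers it no more, since an incomplete block would underestimate ATP-linked respiration.
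4. Titrate CCCP in small steps if you also want the maximal uncoupled rate. That value does not enter your calculation.
5. Add rotenone and antimycin A to obtain the nonmitochondrial rate, C.
6. Run vehicle-treated strips on the same schedule to check that respiration is stable, and keep oxygen from becoming limiting in every run.
7. Calculate ATP-linked consumption as A − B, and its share of mitochondrial consumption as (A − B)/(A − C).

Average the strips from each rat before comparing animals. Go ahead with oligomycin as planned, and report that fraction as your estimate of ATP-linked respiration.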